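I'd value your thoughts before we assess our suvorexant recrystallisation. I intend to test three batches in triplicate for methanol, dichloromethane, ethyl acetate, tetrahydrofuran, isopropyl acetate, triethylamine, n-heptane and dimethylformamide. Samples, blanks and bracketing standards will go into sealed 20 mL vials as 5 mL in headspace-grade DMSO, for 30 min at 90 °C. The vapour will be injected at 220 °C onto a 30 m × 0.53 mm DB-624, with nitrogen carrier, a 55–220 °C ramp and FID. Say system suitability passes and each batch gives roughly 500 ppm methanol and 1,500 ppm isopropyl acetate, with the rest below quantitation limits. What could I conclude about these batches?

Your conditions suit these analytes. DMSO dissolves suvorexant, releasing solvent trapped in the crystals, and DB-624 with FID is a conventional choice for this mixture. The relevant ICH Q3C limits are 3,000 ppm for methanol and 5,000 ppm for isopropyl acetate, so your readings are about 17% and 30% of those limits. Dissolved drug could shift headspace partitioning relative to the standards, but it would have to suppress the response sixfold or more than threefold, respectively, to hide a failure. That is implausible at ordinary sample loadings.

Dimethylformamide gives a weak headspace response from DMSO at 90 °C, so its result is meaningful only if the quantitation limit, expressed against sample mass, is below 880 ppm. That is normally achievable, and a quantifiable standard at or below that level settles it. The corresponding limits for dichloromethane and tetrahydrofuran are 600 and 720 ppm, and both enter the headspace readily.

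Triethylamine can be under-recovered when an acidic sample protonates it. Suvorexant is an essentially neutral compound, used without a salt-forming acid, so it should not trap the amine appreciably. Any triethylammonium salt carried over from synthesis would be a separate impurity question, and nothing here points to it.

With quantitation limits below the specifications, you can conclude that all three batches meet the ICH Q3C limits for the eight solvents tested. The recrystallisation and drying together consistently leave acceptable amounts of methanol and isopropyl acetate, and these results give no reason for further drying. Report the other six as below their stated quantitation limits.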